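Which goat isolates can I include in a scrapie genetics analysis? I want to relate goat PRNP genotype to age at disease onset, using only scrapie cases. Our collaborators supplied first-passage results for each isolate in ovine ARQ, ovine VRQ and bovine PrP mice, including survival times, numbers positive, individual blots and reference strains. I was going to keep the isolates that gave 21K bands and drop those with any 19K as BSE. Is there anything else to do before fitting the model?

Sorting by band size is the usual shortcut, but the recipient mouse also shapes the band. You would discard plenty of real scrapie, which commonly gives 19K in bovine PrP mice. Nor does a 21K brain clear an isolate, because BSE produces some in certain ARQ lines, even when other ARQ lines show none.

Build your inclusion list from relative transmission instead. Remove negative mice lost before day 100, then multiply each line's positive fraction by its survival score. Use 1.00, 0.83, 0.67, 0.50, 0.33 or 0.17 when positives average under 200, 200–299, 300–399, 400–499, 500–599 or at least 600 days, respectively. An isolate scoring lower in VRQ than in both other lines is BSE-like.

Next, tally the individual blots against line-matched references. In bovine mice, heavy diglycosylation favours BSE, and much lighter glycosylation favours scrapie.

Include isolates only where both assessments support scrapie. Set aside discordant or poorly transmitting ones as inconclusive, and see whether adding them changes your model. The criterion has little validation, none for mixtures, and low titre can skew it, so try it on your collaborators' references first.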